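A volunteer steering a rotated cursor is told to stop compensating deliberately, so that only unconscious adaptation will show. Some aiming probably continues. Because people aim more when they meet the rotation again, unconscious learning seems to improve when it has not.

Similarly, a chloride channel mutant supposedly has its slow gate fixed open, letting physiologists study the fast gate alone. The slow gate still shuts often, and the fast one gets blamed. The mechanisms differ, but both measurements contain something presumed absent.

Try this exercise.

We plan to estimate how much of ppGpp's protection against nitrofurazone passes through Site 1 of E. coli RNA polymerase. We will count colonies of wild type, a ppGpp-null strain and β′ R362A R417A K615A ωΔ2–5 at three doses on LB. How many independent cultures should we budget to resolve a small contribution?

The solution starts with why the contribution should look small. The substitutions, like the instruction and the gate mutation, are trusted to abolish a process. Yet this allele, drawn from low-resolution structures, preserves most guanine contacts and probably some binding. Survival may therefore stay high, in which case more cultures would only sharpen an underestimate. Long closures can be cut from a channel record, but leftover protection cannot be cut from a colony count.

Change the strain before setting the number. Build β′ K615A I619A D622A Q623A with ω intact, which loses base recognition and is almost as sensitive as the null. Check its elongation complexes with 0.1 µM radiolabeled ppGpp: wild type has a Kd of roughly 17 µM, while mutant binding should be too weak to fit. Then run a pilot with the verified mutant, and calculate replication from its effect and scatter.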